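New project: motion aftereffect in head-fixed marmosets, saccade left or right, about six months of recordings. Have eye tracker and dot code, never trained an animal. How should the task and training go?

I'd train left/right dot discrimination, then measure the aftereffect as a shift in the psychometric curve. Plan rewards early: over months, rewarding physical direction teaches compensation. Rewarding ambiguous trials randomly, always or never can too, since the remaining errors fall mostly on one side.

Allow roughly two weeks for chair and restraint habituation, two for fixation and single-target saccades, and two to three months for stable, unbiased discrimination, ideally before your recording window. Start at full coherence, fade in the wrong target, then lower coherence once accuracy exceeds 80%. Try 10 to 20 microliter rewards, expect a few hundred trials daily, and get an experienced trainer's and your vet's help.

Adapt for about 20 seconds with 2 to 3 second top-ups, relaxing fixation, then test for 300 milliseconds. Alternate leftward, rightward and unadapted blocks, allowing recovery between them.

Fit these jointly after each trial, with priors from earlier sessions (initially human pilots), to separate each aftereffect from a shared side bias. Put each reward boundary at the estimated aftereffect alone. This is only lightly tested, and side bias may differ between blocks, so simulate it first and watch for shrinkage across sessions.

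If discrimination stalls, passive fixation still gives you neural adaptation, though without a perceptual report.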